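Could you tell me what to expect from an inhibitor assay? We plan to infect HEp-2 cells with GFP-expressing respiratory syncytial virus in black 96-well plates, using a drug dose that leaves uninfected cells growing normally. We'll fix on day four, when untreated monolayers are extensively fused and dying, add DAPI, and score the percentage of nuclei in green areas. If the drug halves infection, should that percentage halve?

Drug toxicity is the usual worry, but your dose already spares uninfected cells. I would look instead at your reliance on a signal that cells must keep while they are being damaged.

Injured cells often lose the very thing used to recognise them, and get filed under something else. Blood analysers do this with isolated neutrophils: handling makes the cells release the enzyme that identifies them, and some are counted as monocytes.

Your identifier is GFP, and the wrong category would be "uninfected". Untreated wells should have the most dying cells, so I suspect that the percentage will fall by less than half, making a useful drug look weak. With mouse hepatitis virus in L929 cells, dying syncytia can stay attached after losing GFP. Whether yours do needs checking.

Find syncytia independently of GFP, as clusters of DAPI-stained nuclei. Choose spacing and size cutoffs that recover hand-marked examples while finding almost none in equally dense uninfected wells. Overlay the green channel, and measure the share of dark syncytia with and without drug. Run a time course with a death marker too, and move fixation to the GFP peak or just before it. Then report syncytia, GFP area and cell number side by side.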